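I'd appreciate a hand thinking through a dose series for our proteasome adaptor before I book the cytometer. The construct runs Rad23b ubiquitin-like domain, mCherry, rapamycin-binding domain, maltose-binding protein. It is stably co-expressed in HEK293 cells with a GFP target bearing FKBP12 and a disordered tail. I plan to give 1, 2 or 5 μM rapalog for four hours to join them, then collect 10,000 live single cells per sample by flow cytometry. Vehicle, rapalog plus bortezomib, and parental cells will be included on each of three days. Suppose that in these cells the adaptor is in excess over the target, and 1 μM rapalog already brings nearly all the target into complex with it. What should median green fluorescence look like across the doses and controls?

We can trace the green signal from synthesis to detector. The target is translated, matures and joins a fluorescent pool. Rapalog links it to the adaptor, the Rad23b domain docks at the proteasome, and the tail is pulled in, followed by GFP. If 1 μM already puts nearly all the target in complex, extra drug has almost nothing left to recruit. The rate is then set by proteasomal processing.

Could excess drug split the complex by occupying each partner separately? That would need appreciable binding to the rapamycin-binding domain alone. These compounds bind that domain far more tightly once they are on FKBP12, so a substantial reversal by 5 μM is unlikely.

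At docking, we might wonder whether mCherry gets in the way or stresses the cells. It could affect how well the tail is presented, and thus the absolute rate, but the same adaptor is present at every dose. To create a dose trend, it would have to leave binding unsaturated, which we have assumed is not so. Serious toxicity is unlikely from this monomeric protein in an established line, and it contributes very little to the green channel.

At the end of the route, digested GFP is dark. What we still count is target awaiting degradation, newly matured target, any GFP released intact, and autofluorescence. Those set a floor that more rapalog will not lower.

We should therefore expect high fluorescence with vehicle and a clear drop to about the same median at 1, 2 and 5 μM, probably still above parental cells. Rapalog plus bortezomib should stay near vehicle, or slightly above it if basal turnover is also blocked. The flat response means saturation, and its depth has to be measured. To see a graded curve, we should add doses below 1 μM, extending into the low nanomolar range.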